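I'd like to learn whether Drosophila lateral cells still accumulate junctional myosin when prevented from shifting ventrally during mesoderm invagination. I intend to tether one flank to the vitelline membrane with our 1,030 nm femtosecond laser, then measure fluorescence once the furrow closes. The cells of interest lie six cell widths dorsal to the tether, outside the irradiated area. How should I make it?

Most people would worry about the laser bleaching the reporter, but your cells lie outside its path. I would think harder about asking a tether made at rest to withstand a later tug, since a fastening can look secure until force arrives. A feeding aphid stays on its leaf until liquid nitrogen is poured over it, when the stream can rip out the very mouthparts that the microscopist hoped to locate.

For you, that force is the furrow's pull. If the tether gives, your cells shift after all, and normal myosin would wrongly suggest that movement makes no difference.

Durability turns out to depend on where you focus. Aiming 2–5 μm below the tissue surface buys only temporary resistance, so aim right at the epithelium–membrane interface, which holds through invagination. Use about 200 mW at the back aperture and 40 ms exposures, laying an anterior–posterior row and refocusing as the surface curves. Follow it by kymograph until the furrow closes, and exclude embryos whose row resumes ventral movement.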